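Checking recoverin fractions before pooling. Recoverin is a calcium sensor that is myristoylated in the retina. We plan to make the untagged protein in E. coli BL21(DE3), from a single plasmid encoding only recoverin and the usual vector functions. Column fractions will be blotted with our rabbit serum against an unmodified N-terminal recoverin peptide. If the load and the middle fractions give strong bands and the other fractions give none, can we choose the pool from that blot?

Use the peptide serum as usual, and pool the fractions it identifies. An N-terminal serum can miss intact protein when that protein carries myristate on Gly2, with or without palmitate on nearby cysteines. That requires a host able to attach the lipids. E. coli has neither N-myristoyltransferase nor the eukaryotic palmitoylating enzymes, and this plasmid supplies neither, so the recoverin is unacylated, like the immunizing peptide.

1. Take equal volumes of each fraction, along with samples of the load and flow-through. Equal volumes let you compare concentrations across the elution.

2. Heat the samples in reducing SDS sample buffer for 5 minutes at 95 °C. This unfolds the protein so that it runs by size.

3. Run two 15% gels with markers, and stain one with Coomassie. This percentage resolves recoverin well at about 23 kDa, and the stain shows the purity of each fraction.

4. Transfer the second gel to nitrocellulose and block for an hour in 5% milk. Blocking keeps the antibodies from sticking to bare membrane.

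5. Incubate with the peptide serum at its usual working dilution, then wash three times in Tris-buffered saline with Tween. Washing removes unbound antibody that would raise the background.

6. Add anti-rabbit secondary antibody, wash again and develop. Keep the exposure below saturation so that the peak can be told from its shoulders.

7. Line up the blot with the stained gel. Strong bands at the expected size mark the recoverin peak, while blank lanes contain too little to be worth collecting.

8. Pool the strongly positive middle fractions that look cleanest on the stained gel, discard the blank fractions, and take the pool to the next purification step.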